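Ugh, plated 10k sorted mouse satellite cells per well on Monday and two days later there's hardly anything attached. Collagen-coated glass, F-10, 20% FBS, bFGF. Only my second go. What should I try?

My best bet is the surface. Freshly sorted satellite cells attach poorly to collagen on glass and do much better on laminin or Matrigel. Your medium is fine. Coat with Matrigel diluted about 1:50 in cold medium for an hour at 37°C, or laminin at 10 to 20 µg/ml over poly-D-lysine, and don't let either dry. Use tissue culture plastic unless you need glass, and leave the plate alone for 48 hours, because an early medium change removes loosely attached cells.

Before discarding Monday's plate, look at it at 20x, including the edges. These cells are tiny and round, and have barely started dividing by day two, so 10,000 can look like nothing in a large well. If you see bright, smooth floaters, spin them down and replate on Matrigel. Some may still take.

Shrunken cells and debris point instead to damage during the prep, which is my second suspect. Use a 100 µm nozzle at about 20 psi, include a viability dye, collect into serum-containing medium and plate promptly. Digestion activates the stress kinases p38 and JNK, which reduces survival after plating, so keep it to around 40 minutes if yield allows, moving released cells to ice halfway. If cells still die, try inhibiting both with 10 µM SB202190 plus 2.5 µM SP600125 from mincing through sorting (one-tenth strength for harvest and washes), alongside a DMSO-only prep to see whether it helps.

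If there are neither floaters nor debris, the cells probably never reached the well. Sorter counts overestimate recovery, and the pellet is invisible. Precoat collection tubes with serum, spin at 500 g for ten minutes, leave 50 to 100 µl behind and count before plating.

Next time, split one sort between collagen-coated glass, Matrigel-coated glass and Matrigel-coated plastic, at about 10,000 cells per cm². Look straight after settling to confirm they arrived, then again at 48 hours. If only collagen fails, you have your answer. If everything fails, try sorting directly into a coated 96-well plate with fresh bFGF at 5 ng/ml, alongside some unsorted digest. Myoblasts growing only from the unsorted sample implicate the sort or gating, while failure in both points to the digest or a bad reagent.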